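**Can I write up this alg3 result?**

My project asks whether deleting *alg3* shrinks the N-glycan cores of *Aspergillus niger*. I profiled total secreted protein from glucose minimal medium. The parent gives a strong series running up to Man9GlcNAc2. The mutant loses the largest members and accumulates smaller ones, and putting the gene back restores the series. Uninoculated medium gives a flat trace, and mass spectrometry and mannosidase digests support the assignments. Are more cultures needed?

**Best answer**

You can write it up with the cultures you have.

Additional media matter when the parent might not be making the product of the deleted enzyme. That happens with Och1 in *A. fumigatus*, whose products are detectable in Sabouraud broth but not in minimal medium. Parent and mutant then look alike, and you need parallel media and ideally a constitutively expressing strain to tell an unused pathway from an inactive enzyme.

Your parent already makes the full-sized cores in minimal medium, so the pathway is plainly running there. Defined medium suits a question about cores, and complex broth would only add possible background.

Present the parent, mutant, complemented strain and blank as aligned traces with your standards. Mark the peaks that disappear on deletion and return with the gene, along with the smaller species that accumulate. Use the masses and digests to support their identities. You can conclude that Alg3 is needed for normal core size, stating the strain and growth conditions as you usually would.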